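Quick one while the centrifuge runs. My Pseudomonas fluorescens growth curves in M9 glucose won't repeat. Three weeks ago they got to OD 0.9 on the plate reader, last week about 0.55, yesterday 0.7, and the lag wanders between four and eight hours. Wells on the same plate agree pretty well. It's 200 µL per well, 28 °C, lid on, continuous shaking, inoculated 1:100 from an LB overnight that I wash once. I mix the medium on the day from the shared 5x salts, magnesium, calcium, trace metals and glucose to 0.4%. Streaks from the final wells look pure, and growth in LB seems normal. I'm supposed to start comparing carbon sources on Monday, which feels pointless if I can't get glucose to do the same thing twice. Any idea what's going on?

My best bet is inconsistent iron. It precipitates in ageing trace metal stocks and in M9 phosphate, so each day's mix can supply a different amount while wells on one plate agree. Check the stock for rusty haze or sediment.

Make fresh 10 mM FeCl3 in 10 mM HCl, premix a little with an equal volume of 100 mM sodium citrate, and add it last to give 10 µM iron. Tonight, compare your usual medium with and without this, using two or three separate overnights. If the supplemented cultures reach the same, higher OD, adopt it for Monday. Include a control without glucose, since the citrate can support a trace of growth.

If the lag differs between overnights, the inoculum is contributing too. Preculture in M9 glucose, harvest at a consistent exponential OD, wash, and start at OD 0.02. I'd do that regardless, because the jump from LB makes lag sensitive to culture age.

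Should yields still wander, test a spent well with pH paper. Pseudomonads oxidize glucose to gluconic acid, so if it's below about 6, drop to 0.2% glucose. Otherwise, try 150 µL per well for better aeration, check for lid condensation, and make your own salts.

For the comparison, use one batch of base medium and put a glucose reference on every plate.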